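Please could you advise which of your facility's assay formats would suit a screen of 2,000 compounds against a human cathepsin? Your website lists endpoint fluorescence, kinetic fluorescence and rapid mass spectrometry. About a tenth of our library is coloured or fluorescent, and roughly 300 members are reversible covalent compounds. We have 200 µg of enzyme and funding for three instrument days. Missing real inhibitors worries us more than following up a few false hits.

We recommend kinetic fluorescence for the screen, with rapid mass spectrometry to confirm hits and test compounds that interfere optically. Measuring slopes removes most constant background fluorescence, and progress curves can reveal slow inhibition by your reversible covalent compounds.

We would use the three days as follows:

1. On day one, establish the assay in 384-well plates, starting with about 1 nM enzyme in 25 µL, substrate at or below Km, 1% DMSO and 0.01% Triton X-100. Aim for a Z′ above 0.5 and under 10% conversion. For a cysteine cathepsin, a typical buffer is acetate at pH 5.5 with 1 mM each of EDTA and DTT, using E-64 as the control inhibitor. Keep thiols modest, since they can mask electrophiles.
2. On day two, screen at 10 µM in duplicate, which takes about fourteen plates with controls. Preincubate for 30 to 60 minutes, if enzyme stability allows, to catch slow binders. Read once before adding substrate to flag fluorescent compounds, then follow each plate for about 20 minutes. Advance anything giving roughly 25% inhibition in either replicate.
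3. On day three, use mass spectrometry for hit dose responses and for the coloured or fluorescent compounds, including apparent negatives, since strong fluorescence can conceal inhibition.

At these concentrations, the screen should use well under 20 µg of enzyme, leaving plenty for follow-up.

Mass spectrometry would be the better primary format if the pilot shows widespread interference even with a red-shifted substrate, although method development would take some of your time. Endpoint fluorescence is faster, but that gains little with 2,000 compounds and carries the greatest risk of missed inhibitors.

When booking, please specify the cathepsin and whether it is supplied as a proenzyme needing activation, and mark the covalent and coloured compounds on your plate map.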